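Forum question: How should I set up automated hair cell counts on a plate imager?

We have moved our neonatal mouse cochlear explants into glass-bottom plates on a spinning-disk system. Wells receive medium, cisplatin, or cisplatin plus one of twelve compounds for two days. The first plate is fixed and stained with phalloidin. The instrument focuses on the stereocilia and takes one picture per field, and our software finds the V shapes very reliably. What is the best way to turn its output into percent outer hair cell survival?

Best answer: Change the acquisition first. Cisplatin can decapitate a hair cell, leaving its bundle on the surface with no body underneath. Your software will accept that V like any other, so survival comes out too high. Checking it against manual counts of the same pictures would only repeat the error.

Add a myosin VIIa antibody and program stacks that run from the stereocilia through the cell bodies. Use equal lengths at matched cochlear positions, keeping regions separate. Have the pipeline link each bundle to its own body in three dimensions, and check the links by eye in single slices. Flattened images can lend an orphaned bundle its neighbor's body.

Export three counts: paired, bundle only, and body only. Intact survival is 100 × mean paired count in treated wells / mean paired count in medium wells. List the body-only cells separately, as they may be alive.

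Expect a shift of a few percentage points, which could reorder closely ranked compounds. That size is not well established, so check the fraction of unpaired bundles in each condition.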